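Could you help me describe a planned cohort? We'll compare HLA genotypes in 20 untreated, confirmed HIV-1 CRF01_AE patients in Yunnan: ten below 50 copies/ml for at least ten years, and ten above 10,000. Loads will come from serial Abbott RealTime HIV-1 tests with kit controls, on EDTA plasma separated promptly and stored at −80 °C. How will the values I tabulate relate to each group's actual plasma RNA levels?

I'll trace the sample from the tube onward, looking for anything that adds or hides viral RNA. EDTA binds the metal ions that polymerases need, but magnetic-particle extraction washes it away, along with the lysis salts, and the internal control would reveal meaningful inhibition or failed recovery. Prompt separation and storage at −80 °C preserve RNA inside virions, while plasma proteins limit sticking to plastic. Moving someone from above 10,000 to below 50 would require a loss of more than 200-fold at repeated visits, far beyond these handling effects.

Could the tube add signal? Residual cells carry HIV nucleic acid, which can raise low readings in some assays, especially if plasma is frozen over a separator gel. With promptly separated plasma I expect little of that, and it couldn't create a false controller or plausibly account for sustained loads above 10,000.

Then I come to the primers and probe, where sequence mismatch could make a viraemic patient look suppressed. Abbott RealTime targets a conserved integrase region with a mismatch-tolerant probe, and CRF01_AE falls within its intended coverage. Differences of a few tenths of a log are possible, but a miss exceeding two logs would need an exceptional virus. Nothing here suggests one.

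I therefore expect your tabulated values to reflect actual plasma RNA in both groups. The high values should be accurate to roughly 0.2 to 0.3 log, and the controllers really will be below 50 copies/ml at the sampled visits, giving a true separation of over 200-fold. I'd state the quantification limit, which is 40 copies/ml with the 0.6 or 1.0 ml protocol, and list results beneath it as “detected, below 40” or “not detected”. Those entries are upper bounds, since controllers commonly retain a little plasma virus.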